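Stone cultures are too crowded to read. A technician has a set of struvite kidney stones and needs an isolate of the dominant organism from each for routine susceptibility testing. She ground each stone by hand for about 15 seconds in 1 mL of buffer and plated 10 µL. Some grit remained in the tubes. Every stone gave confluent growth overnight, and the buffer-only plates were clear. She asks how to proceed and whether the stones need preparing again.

Keep the hand-ground suspensions and dilute them. The stones do not need further processing.

Crushing technique matters when a stone yields only a handful of colonies, as can happen after antibiotics. With 10 µL plated from 1 mL, the detection limit is 100 colony-forming units per mL, and cells left inside grit can make the difference between growth and a blank plate. Brief bead beating is preferable in that situation.

Here, every stone produced confluent growth. The suspensions are far above the limit, there are no negative results to question, and releasing more cells would only crowd the plates further. The clear buffer plates also argue against a contaminated reagent.

Mix each suspension, make tenfold serial dilutions in sterile saline, and plate them on blood and MacConkey agar. Incubate as usual and choose a plate with well-separated colonies. If swarming obscures the blood agar, use the MacConkey plate to help separate the Gram-negative organisms. Subculture the predominant colony type, confirm its purity and identity, and send it for susceptibility testing.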